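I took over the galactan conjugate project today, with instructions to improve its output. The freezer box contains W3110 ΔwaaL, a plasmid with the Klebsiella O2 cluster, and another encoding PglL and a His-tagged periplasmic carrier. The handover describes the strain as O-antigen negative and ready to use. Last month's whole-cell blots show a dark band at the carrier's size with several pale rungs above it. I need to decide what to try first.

Those rungs arise when sugar chains are built on a lipid at the inner membrane and PglL transfers them to protein. Different chain lengths give different rungs, while carrier that receives nothing stays in the bottom band. Losing WaaL stops chains being diverted into lipopolysaccharide.

However, "O-antigen negative" only reflects a broken wbbL. The rest of the native cluster is still there and can depress conjugate production. It might compete for precursors or disturb lipid-linked intermediates, but neither the mechanism nor the responsible gene is known. If I start by tuning induction, I could spend weeks optimising a limited host.

1. I will confirm the genotype and obtain a baseline from an unsaturated anti-His blot. Conversion is G/(G+U), with G the complete ladder and U the bare carrier, both corrected for background. O2 serum and a PglL-free control will establish the ladder's identity.

2. I will immunostain ligase-positive cells carrying the cluster. That demonstrates synthesis, though it cannot demonstrate transfer.

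3. If conversion is high, I will keep the strain. If it is low, I will take out wbbH through wbbL with lambda Red and flip out the marker. I must preserve wecA and precursor supply, and check that the pathway relies on nothing I remove.

4. Both strains will get identical plasmids, 1 mM IPTG at OD600 0.6-0.8, and 10-12 hours at 30 °C.

5. I will repeat the densitometry and assay purified conjugate sugar per litre, so that a fall in carrier expression cannot pass for progress.

With this enzyme and glycan, mostly modified carrier and around ten times more sugar are plausible. Support across carriers is thin, so only my pilot yield will set the column size. If the ladder stays pale, glycan supply and the balance of PglL to carrier come next.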